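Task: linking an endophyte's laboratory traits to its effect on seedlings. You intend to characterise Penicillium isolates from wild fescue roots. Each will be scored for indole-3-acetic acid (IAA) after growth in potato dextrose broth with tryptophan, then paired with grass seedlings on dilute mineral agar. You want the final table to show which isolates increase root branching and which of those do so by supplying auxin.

**Likely fault.** The trait and the plant response are measured in different media. Some Trichoderma strains test positive in this broth but show no IAA in dilute liquid plant medium, even with tryptophan, despite stimulating Arabidopsis lateral roots on the solid version. Treat that as grounds for checking each Penicillium isolate.

**Procedure.**

1. Prepare your seedling medium without agar and run it beside the broth. Keep both, because the dilute medium alone could miss producers.
2. As starting conditions borrowed from Trichoderma, shake 10⁶ spores/mL for 48 h at 25°C. Move portions of mycelium to fresh medium with and without 10 mM L-tryptophan for a second 48 h.
3. Acidify 30 mL of filtrate to pH 3. Partition against 15 mL of ethyl acetate in the dark, evaporate the solvent layer and dissolve the residue in 50 µL of ethyl acetate. Process seedling medium spiked with IAA too.
4. Spot 5 µL and standards on silica. Use a 40:20:5:1 mixture of hexane, ethyl acetate, isopropanol and acetic acid. Visualise with one part van Urk to three parts Salkowski reagent at 90°C for 7 min.
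5. Record spot position, colour and response to tryptophan.
6. Test 10 µL of extract in 100 µL of Murashige and Skoog broth on DR5::GUS Arabidopsis for 24 h, alongside solvent and IAA.

**Interpretation.** If the spike is missing, repair the extraction and repeat. If a spot has the wrong colour and appears without tryptophan, suspect another compound. If only the rich broth is positive, do not use it to explain branching, though traces could still form near roots. If seedling medium yields a matching spot and an active extract, retain IAA as a possibility.

**Action.** Give each medium its own column in the table. For every isolate that increases branching, analyse the grass co-culture for IAA by mass spectrometry before writing anything in the mechanism column.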